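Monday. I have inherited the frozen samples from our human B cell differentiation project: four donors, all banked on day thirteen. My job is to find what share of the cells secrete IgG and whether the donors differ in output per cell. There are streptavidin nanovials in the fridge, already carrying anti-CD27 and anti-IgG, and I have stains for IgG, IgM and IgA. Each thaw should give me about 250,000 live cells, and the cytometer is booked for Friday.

My first instinct is to keep everything cold and simply mix. But these plasma cells are already active, and whatever they release in the loading tube can land on anyone's nanovial. I could never wash that off, and I would count it as secretion. I need soluble anti-IgG waiting in the liquid before the nanovials arrive. It has to be unconjugated, or at least I must avoid our biotinylated stock, which could bind the streptavidin.

After thawing, I will remove dead cells and debris on a density gradient, wash, and chill. To each 50 µL of cells I will add 5 µL holding 1.4 µg of blocker, making about 25 µg/mL. That goes straight into 350,000 pelleted nanovials, with 30 seconds of pipetting on ice. Then I will top up with 1 mL of cold biotin-free medium and leave the tube on ice, untouched, for an hour.

The blocker must be gone before anything warms, or it will soak up my measurement. I will catch the nanovials on a 20 µm strainer, give them two cold 1 mL rinses, and backflush with 2 mL into a buffer-coated tube. The spin is five minutes at 300 × g and 4 °C.

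Secretion gets 30 minutes in fresh medium at 37 °C, rotating at 10 rpm, followed by staining on ice. I am tempted to go longer, but full nanovials would make all four donors look alike.

My IgM and IgA cells should be nearly IgG-negative, so I will compare them and the empty nanovials against unused ones. I can gate at the negative cells' 90th percentile, remembering that this lets 10% through.

I do not know how much blocking helps after a thaw. On Wednesday I will split a spare vial, block only half, and see whether the negatives drop while the bright cells hold.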